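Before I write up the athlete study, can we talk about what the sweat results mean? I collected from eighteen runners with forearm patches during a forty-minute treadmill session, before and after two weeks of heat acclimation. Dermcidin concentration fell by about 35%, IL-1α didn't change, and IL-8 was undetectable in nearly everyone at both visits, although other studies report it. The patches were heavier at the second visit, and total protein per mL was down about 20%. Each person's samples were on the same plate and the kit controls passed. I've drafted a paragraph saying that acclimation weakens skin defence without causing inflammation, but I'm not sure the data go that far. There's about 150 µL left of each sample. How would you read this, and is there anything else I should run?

I'd read this mainly as dilution, and I wouldn't keep that paragraph. Acclimation increases sweating, which fits your heavier patches and lower total protein. Relative to protein, dermcidin fell only about 19% (0.65 divided by 0.80), and if sweat volume rose by about 54%, the amount collected wouldn't have fallen at all.

Before running anything, multiply each concentration by that patch's net sweat volume, taking 1 mg as 1 µL, and divide by area and time. Compare these secretion rates within runners on a log scale, with confidence intervals, and show concentration and protein ratios alongside. If output holds steady, dilution explains the fall. If it drops too, you have evidence of reduced secretion, provided the patches weren't saturated. Without dry weights, unused patches will give an approximate tare.

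Treat IL-1α the same way, since a steady concentration in more sweat means more was recovered. It comes largely from the outer skin, so that could simply be washout. IL-8 is often very low in sweat, and studies differ in collection method and assay sensitivity. Report it as below your detection limit, which doesn't establish an absence of inflammation.

The most useful extra test is an IL-8 spike recovery in a small sweat pool, because kit controls don't test your matrix. Also pass a known standard through an unused patch, and do both for dermcidin if you haven't already. Poor recovery in sweat indicates interference, while loss through the patch indicates adsorption. If both are fine, a high-sensitivity assay is worthwhile only if IL-8 is central to the paper. Sodium takes little volume and would help confirm acclimation. I'd keep the rest frozen, as a convincing bacterial killing assay would be difficult with 150 µL.

For now, you could write: "Sweat dermcidin concentration fell after acclimation, alongside greater sweat collection and lower total protein, consistent with at least partial dilution. IL-1α concentration was unchanged, and IL-8 was largely undetectable. Antimicrobial function was not assessed."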